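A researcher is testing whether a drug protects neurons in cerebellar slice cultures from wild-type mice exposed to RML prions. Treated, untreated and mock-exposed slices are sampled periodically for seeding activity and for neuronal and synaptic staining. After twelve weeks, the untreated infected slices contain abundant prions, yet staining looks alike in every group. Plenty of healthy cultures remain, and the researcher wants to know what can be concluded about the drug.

**Question 1. Does the similar staining show that the drug has failed?**

No, because there is probably no measurable damage to prevent yet. Wild-type slices can progress about as slowly as the living mouse. Expect prion load to level off near week eleven and detectable degeneration to follow some nine to ten weeks later. Even twice the six-week endpoint for overexpressing slices falls short.

**Question 2. When should protection be assessed?**

Start from the time of neuronal loss in animals of the same genotype given the same strain. For CD1 mice and RML, keep dosing and reserve most slices for days 140 and 168, making the latter the primary comparison. Well-maintained cultures can last that long. Support for these dates is limited, but shorten them only if a local pilot shows earlier loss.

**Question 3. What must be true before the final result is interpreted?**

Untreated infected slices must have less Rbfox3 or Syn1 stained area than mocks of equal age. Only then can preserved staining indicate protection. Without that deficit, the experiment is inconclusive.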